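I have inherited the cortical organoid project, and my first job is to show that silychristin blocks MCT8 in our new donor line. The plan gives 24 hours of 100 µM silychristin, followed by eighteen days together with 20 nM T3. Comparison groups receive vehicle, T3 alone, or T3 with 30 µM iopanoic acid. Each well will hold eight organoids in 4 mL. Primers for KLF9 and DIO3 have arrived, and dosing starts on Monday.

Above all, I must measure how much T3 leaves the medium. I will add organoid-free T3 wells, sample everything 72 hours after the last complete change, and calculate depletion as 1 − (T3 with organoids / T3 without organoids). With T3 alone, most of the hormone should disappear. Working silychristin should cut that loss roughly in half, although I need pilot batches to set a cutoff for this donor.

Those primers cannot settle the question. Over eighteen days, either inhibitor may push KLF9 and DIO3 above the T3-only level, for reasons nobody has established. If I insisted on suppression, I could throw away a successful experiment.

I also need LC-MS/MS for 3,3′-T2 and 3′-T1. I expect T2 / (T2 + T1) to stay near the T3-only value with silychristin and to climb steeply with iopanoic acid. That contrast would support an effect on transport.

Could I be fooled by having less tissue? Yes, so I will record diameters and stain for apoptosis. At this dose, my report must also leave room for off-target effects.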